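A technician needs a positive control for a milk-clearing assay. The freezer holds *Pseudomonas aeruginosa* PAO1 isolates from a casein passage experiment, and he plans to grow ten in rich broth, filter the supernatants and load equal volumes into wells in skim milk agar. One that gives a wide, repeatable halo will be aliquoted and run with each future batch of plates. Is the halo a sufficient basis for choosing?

Start from how a halo forms. Proteases diffuse out of the well and cut the casein that makes the agar opaque. With volume, agar depth and incubation held constant, the clear zone reflects the supernatant's milk-clearing activity.

Growing well on casein takes more, including the aminopeptidase PaAP, which the zone does not register. Hence rpoS mutants from casein passage can clear milk normally while growing poorly alone. Anyone inferring cooperation or self-sufficiency from halos needs a further screen, on N-acetyl-L-glutamate as the sole nitrogen source.

Here the chain of inference stops at its first link. The property required is milk clearing, and the property measured is milk clearing. The cells will grow in rich broth, and nothing is being concluded about their social behaviour or their growth on protein. An active supernatant from an rpoS mutant would serve as well as any other.

He should compare the ten against a sterile broth blank, repeat the best, and aliquot the one that reliably gives a wide, clear halo.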